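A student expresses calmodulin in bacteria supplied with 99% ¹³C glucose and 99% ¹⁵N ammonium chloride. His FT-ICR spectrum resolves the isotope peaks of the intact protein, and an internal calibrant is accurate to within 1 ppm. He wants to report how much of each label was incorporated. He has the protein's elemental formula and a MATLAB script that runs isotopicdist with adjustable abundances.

Validate the simulated masses before fitting anything.

**1. How is that done?** Simulate complete labeling. The result should lie well within 1 ppm of the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen.

**2. Why might his script fail?** Changing only the abundances can leave isotopicdist over 15 ppm out for heavily labeled proteins, far worse than his spectrometer. That figure is tentative, which is why he checks.

**3. What should replace it?** He should calculate centroids directly with emass, since separating the two enrichments requires matching peaks within 1 ppm.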